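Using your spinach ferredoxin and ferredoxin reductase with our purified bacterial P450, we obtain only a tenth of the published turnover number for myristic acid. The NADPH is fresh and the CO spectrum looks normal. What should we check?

The likeliest cause is slow electron transfer from the spinach proteins, which often support bacterial P450s at a fraction of the native rate. Check which partners and ratios the paper used, and whether it reported product formation or NADPH consumption. With different partners, a tenth may be normal.

The quickest test is to titrate ferredoxin at 5, 10, 20 and 40 µM against 0.5 µM P450 and 0.5 to 1 µM reductase. If the rate keeps climbing, electron delivery is limiting. Try 20 to 50 mM phosphate at pH 7.4 without added salt, since binding is largely electrostatic. To check the partners themselves, omit the P450 and look for ferredoxin-dependent cytochrome c reduction at 550 nm.

Next, check that the myristate is dissolved. Add 100 to 200 µM from DMSO, keeping solvent below 2%, and look for a Soret shift from about 418 towards 390 nm. A normal CO spectrum does not establish substrate binding.

Finally, measure product and NADPH use over the first few minutes, calculating turnover from the CO-determined P450 concentration. An early plateau means your endpoint underestimates the rate. Rapid NADPH use with little product indicates uncoupling, where catalase and NADPH regeneration help sustain the reaction.

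If the rate stays low, switch to the native partners, or try E. coli flavodoxin and its reductase.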